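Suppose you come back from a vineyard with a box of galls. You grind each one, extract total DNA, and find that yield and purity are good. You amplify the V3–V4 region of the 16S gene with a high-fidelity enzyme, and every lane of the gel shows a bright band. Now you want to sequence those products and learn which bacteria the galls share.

Calling those bands bacterial would be a mistake, because they are mostly chloroplast. One chloroplast mismatch at the reverse primer's 3′ tip can almost abolish that product without any blocker. But expect a proofreading enzyme to chew the tip off and bring chloroplast back. So, from day one, link the last two bases with phosphorothioate or choose non-proofreading Taq.

The evidence includes an unexplained exception, so test your own combination against standard primers in a small sequencing pilot. Once suppression is confirmed, tentatively plan on 30–90% bacterial reads, with mitochondria contributing most others.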